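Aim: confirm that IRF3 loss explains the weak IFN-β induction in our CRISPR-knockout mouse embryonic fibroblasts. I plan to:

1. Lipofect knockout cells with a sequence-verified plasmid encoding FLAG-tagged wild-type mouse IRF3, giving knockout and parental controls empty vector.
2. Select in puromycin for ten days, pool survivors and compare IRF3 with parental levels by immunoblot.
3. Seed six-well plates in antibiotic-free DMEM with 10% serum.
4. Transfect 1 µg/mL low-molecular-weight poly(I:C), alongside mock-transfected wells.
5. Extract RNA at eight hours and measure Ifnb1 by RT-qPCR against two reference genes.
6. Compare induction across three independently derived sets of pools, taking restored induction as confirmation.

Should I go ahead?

One thing to consider in any interferon rescue is that plasmid DNA is itself a stimulus. Lipofected DNA can activate cGAS and STING, and restoring IRF3 could let the cells make interferon and prime their own RNA sensors. That would matter a day or two after transfection, but ten days of selection should allow the response to subside. Your empty-vector controls share the same handling, and the mock wells would reveal continuing Ifnb1 expression.

Excess IRF3 could also compensate for an unrelated defect, while a pool containing many non-expressing cells could give only partial rescue. Comparing protein with parental levels addresses gross overexpression, and three independent sets of pools make integration effects an unlikely explanation. If the knockout retained puromycin resistance from the CRISPR procedure, selection would fail, but nothing you describe indicates that, and it would be apparent from the lack of killing and a weak IRF3 band. A small FLAG tag is unlikely to create a false rescue.

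The stimulus and readout suit the question. Transfected low-molecular-weight poly(I:C) mainly engages RIG-I, which signals through MAVS to IRF3 in fibroblasts, so you are not relying on their variable TLR3 activity. Eight hours is a reasonable time to measure the transcript. IRF7 feedback may contribute by then, but amplification of a restored IRF3 response is part of the normal pathway. Ifnb1 has no introns, so residual genomic DNA could raise the baseline, but routine RNA cleanup deals with this, and it would not produce induction specific to rescued, stimulated cells.

I would go ahead as planned. I am fairly confident that the risk of a misleading rescue is low, and restored induction at roughly parental IRF3 levels would be good evidence that IRF3 loss explains the weak response.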